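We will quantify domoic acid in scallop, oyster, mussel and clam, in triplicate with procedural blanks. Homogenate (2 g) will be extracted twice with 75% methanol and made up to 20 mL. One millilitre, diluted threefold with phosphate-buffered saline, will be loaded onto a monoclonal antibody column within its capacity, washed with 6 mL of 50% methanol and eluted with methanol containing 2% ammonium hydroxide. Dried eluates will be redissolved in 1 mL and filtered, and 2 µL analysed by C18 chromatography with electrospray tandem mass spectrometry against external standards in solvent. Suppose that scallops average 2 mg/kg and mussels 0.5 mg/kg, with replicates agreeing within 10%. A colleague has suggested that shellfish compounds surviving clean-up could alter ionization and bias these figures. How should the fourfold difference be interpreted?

I'll follow a domoic acid molecule through the procedure. It is small and polar, so it leaves the homogenate readily in two aqueous methanol extractions, whichever species it started in. Dilution then puts it in buffered 25% methanol, mild enough for an antibody column intended for such extracts. The aliquot represents 0.1 g of tissue, so about 200 ng arrives from scallop and 50 ng from mussel, both within capacity.

Could it be lost along the way? It sits on the antibody through a brief 50% methanol wash, then is released by the much harsher alkaline methanol. The ammonia evaporates during drying, while domoic acid is nonvolatile and should tolerate that short exposure. Any modest loss should be similar between species, because by then the molecule is in nearly the same surroundings.

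Next it reaches the electrospray, where my colleague's concern applies: co-eluting compounds could compete for charge or the droplet surface, and solvent standards would not correct for that. Close replicates wouldn't reveal it either. But what is still travelling with it? The antibody has selected it from the extract, the wash has removed salts and most loosely held material, and C18 separates it further. The 2 µL injection represents only 0.2 mg of tissue even before those removals. To create the whole difference, mussel residues would have to suppress the signal by 75% relative to scallop. After this clean-up, I would roughly expect effects of 10 to 20% or less.

I would therefore read the difference as real: these scallops contain about four times as much domoic acid as these mussels, approximately 2 versus 0.5 mg/kg in the tissue analysed. Spiking a final eluate from each species could document the residual matrix effect, but calibration in solvent is reasonable here.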